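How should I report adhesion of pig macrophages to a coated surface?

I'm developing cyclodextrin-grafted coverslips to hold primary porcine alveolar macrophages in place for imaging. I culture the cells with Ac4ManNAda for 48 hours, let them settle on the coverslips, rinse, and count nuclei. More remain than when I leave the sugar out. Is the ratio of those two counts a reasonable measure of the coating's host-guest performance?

That ratio may include a change in the cells themselves. In mouse RAW 264.7 macrophages, 400 µM Ac4ManNAda for 48 hours increases CD11b and adhesion to ordinary dishes, and brings CD86 and F-actin near lipopolysaccharide (LPS) levels. No cyclodextrin is required. The evidence is limited to that line and the mechanism is unknown, so find out whether pig cells behave similarly.

Start by titrating dose and time while tracking both labeling and cell number. One day may give hardly any label. If MTT falls, repeat it on equal numbers of cells and stain for death before calling the sugar toxic.

Your most informative controls go on ordinary plastic. Treat cells from each animal with vehicle, Ac4ManNAda, amantadine or adamantanecarboxylic acid (titrate both up to 800 µM), dose-matched Ac4ManNAc, or ManNAc at five times the labeling dose to offset poor uptake. Include 24 hours of 100 ng/mL LPS for scale, and check your reagent for endotoxin. Using pig-reactive antibodies, report markers such as CD86 and CD206 as treated fluorescence over vehicle fluorescence. Keep permeabilization consistent, because total and surface signals can differ. If the soluble adamantanes shift the markers and the control sugars don't, the cage is the likely cause.

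Describe the resulting state with a Griess assay and phalloidin flow cytometry before naming it M1. Labeled RAW cells gain F-actin without making nitric oxide or keeping pseudopodia, so a negative Griess result won't exclude activation.

Now seed a single labeled preparation on ungrafted coverslips, grafted coverslips, and grafted coverslips preblocked with amantadine. Report the fraction retained on grafted glass minus the fraction on ungrafted glass as host-guest performance. Expect blocking to close much of that gap, though perhaps not all, as the competitor can dissociate.

Alongside it, report labeled minus unlabeled retention on ungrafted glass as the activation contribution. A dose-dependent rise after pretreating cells with free amantadine would support that reading.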